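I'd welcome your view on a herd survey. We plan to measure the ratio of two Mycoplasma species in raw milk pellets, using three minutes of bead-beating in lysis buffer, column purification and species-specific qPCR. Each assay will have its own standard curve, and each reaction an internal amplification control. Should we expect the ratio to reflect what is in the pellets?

PCR inhibition is what most people would raise, but your internal controls will reveal it.

A ratio also depends on both targets being released, since one that stays locked up will seem the rarer. Microscopists face something comparable when dense biofilm clusters are undermeasured, probably because stain fails to reach their centres. In milk profiling, beads without a preceding enzyme digestion can shortchange Staphylococcus and Streptococcus and reduce Shannon diversity, although labs differ and people studying those genera should check.

The probable explanation there requires a tough peptidoglycan wall, and mycoplasmas have none. Both your species are bounded only by a membrane, which lysis buffer and beating readily disrupt. Any walled neighbours left unbroken don't enter your calculation, because neither assay counts them.

Expect a representative ratio, within the precision of your assays. Beat, purify and quantify against your standard curves as planned.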